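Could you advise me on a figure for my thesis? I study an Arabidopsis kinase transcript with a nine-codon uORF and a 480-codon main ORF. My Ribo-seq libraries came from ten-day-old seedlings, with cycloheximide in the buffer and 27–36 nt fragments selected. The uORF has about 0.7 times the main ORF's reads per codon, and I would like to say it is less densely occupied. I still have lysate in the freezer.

Your 0.7 is probably an underestimate, if perhaps a small one. Your selection removed the 21–25 nt footprints of vacant-A-site ribosomes, which cycloheximide does not eliminate. They can be overrepresented near starts and, according to one lab only, at stops and in leaders. That describes your whole uORF.

Thaw the lysate and collect about 20–38 nt. Once you have confirmed triplet phasing in the short reads, recalculate the ratio with and without them. Other groups' findings are mixed, so let that comparison decide your claim. Until then, label 0.7 as a 27–36 nt measurement.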